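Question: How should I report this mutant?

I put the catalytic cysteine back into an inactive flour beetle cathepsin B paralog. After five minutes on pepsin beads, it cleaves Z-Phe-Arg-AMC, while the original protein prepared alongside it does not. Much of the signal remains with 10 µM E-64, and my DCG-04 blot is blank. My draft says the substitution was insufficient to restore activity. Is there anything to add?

Best answer: That conclusion could discard a real rescue. A repaired paralog can cleave substrate yet resist E-64, escape labeling, and quickly destroy itself, although how often this happens is unknown. Your parent comparison matters most. Repeat it with independent preparations, activating briefly, stopping with pepstatin, removing the beads, and reading immediately. Check on a gel that the parent was processed and survived. If the mutant's initial rate rises with processing and concentration while the parent and a pepsin-only mock stay at background, report restored activity and describe the weak inhibition separately.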